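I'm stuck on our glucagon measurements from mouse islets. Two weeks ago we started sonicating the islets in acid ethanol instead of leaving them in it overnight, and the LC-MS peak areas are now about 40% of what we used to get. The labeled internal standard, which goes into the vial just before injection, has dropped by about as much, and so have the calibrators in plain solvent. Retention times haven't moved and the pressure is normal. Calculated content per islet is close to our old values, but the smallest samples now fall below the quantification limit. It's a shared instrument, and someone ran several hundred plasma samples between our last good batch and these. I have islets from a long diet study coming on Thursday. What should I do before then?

The instrument has most likely lost sensitivity because the plasma run fouled the source or inlet. Your solvent calibrators never see the sonicator, yet they fell equally, and your calculated content is unchanged. Keep the new extraction.

Today, compare the method and tune settings, including probe position, with your last good batch. Then inject a freshly prepared calibrator and ask the instrument manager to run the tuning solution against its earlier records. If that signal is low, have the source and cone or transfer capillary cleaned, inspect the spray needle and check mass calibration. If cleaning doesn't restore it, the ion optics may need an engineer, so ask about availability now.

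If the tuning signal is normal, look at the LC. Retained plasma phospholipids can suppress ionization without changing pressure or retention, so make fresh mobile phases, flush the system and try a column that hasn't seen plasma. If the fresh calibrator alone restores the signal, replace your working solutions and check for a change of vials or diluent, since glucagon adsorbs readily.

Before Thursday, run a full curve and five or six replicates at your old quantification limit, aiming for bias and CV within 20%. Include a spare extract as dilute as your smallest samples. Divert the early salts and late wash to waste to keep the source clean.

If it isn't fixed in time, extract the islets on schedule and store aliquots at −80 °C in tightly capped low-binding tubes. Acid ethanol extracts will keep for weeks, so there is no need to spend them on a struggling instrument. If sensitivity stays low, use more islets per volume or concentrate an aliquot about threefold, adding internal standard first. A glucagon ELISA on diluted extracts is another good fallback, provided you use it for the whole study.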